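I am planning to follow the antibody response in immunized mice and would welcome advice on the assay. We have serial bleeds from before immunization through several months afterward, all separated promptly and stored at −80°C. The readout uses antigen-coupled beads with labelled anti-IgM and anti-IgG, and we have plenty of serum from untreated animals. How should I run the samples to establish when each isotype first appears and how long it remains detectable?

Your answer depends on the weakest samples, so the main decision is whether to heat the serum first. Freezing preserves complement, which probably attaches to antibody on the beads and obstructs the secondary. At 1:20, readings can be two- to tenfold too low. Peak sera still test positive, but early and late sera slip under the cutoff and the response looks too short. Diluting further can recover plentiful IgG while leaving scarce IgM undetectable.

The evidence is narrow and laboratories differ on the benefit, so test it with your antigen.

1. Split representative early, peak, late and negative sera. Heat one portion, undiluted, at 56°C for 30 minutes. Longer or repeated heating may damage IgM.
2. Assay both portions together at 1:20, 1:40, 1:80 and 1:160, reading each isotype separately.
3. Divide heated by unheated median fluorescence. A ratio well above that of negatives suggests interference, as does an unheated signal that climbs with dilution.
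4. Calculate mean plus three standard deviations from about 25 negative sera for every isotype, treatment and dilution. Heating can lift the cutoff by up to about half, so borrowing the unheated one invites false positives.
5. Confirm that heated signals decline steadily on dilution and that antigen-free beads remain near background.
6. Pick the condition that best separates weak positives from negatives, starting with heated serum at 1:20, and use it for every bleed. Leave heating out if it brings no improvement or harms the antibody.

To probe the cause, add about 4 units of guinea pig complement per 240 µL of diluted, heated sample. Signal should drop toward the unheated value. Reheating should restore IgG, though IgM may not return. Heating may also change epitope accessibility, so complement need not explain the whole gain.

Report bleeds below the final cutoff as not detected under these conditions.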